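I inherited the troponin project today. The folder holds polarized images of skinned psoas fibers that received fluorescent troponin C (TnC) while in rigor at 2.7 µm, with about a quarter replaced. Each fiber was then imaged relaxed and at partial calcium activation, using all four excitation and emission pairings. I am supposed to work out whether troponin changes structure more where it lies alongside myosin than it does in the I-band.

My first impulse is to compare band brightness, but I need to consider where the protein went. In rigor, the overlap lattice is crowded with attached heads, which probably hinders entry. I should therefore expect a brighter I-band even if every troponin has the same structure. A myosin light chain would likewise favor the exposed filament center, despite cross-bridge strain elsewhere.

With 1.1 µm thin filaments, overlap during exchange began 1.35 − 1.1 = 0.25 µm from the M-line and ended near 0.8 µm. I'll measure the point spread function (PSF) and fit separate blurred densities, ρ, inside and beyond overlap, initially allowing 10% nonspecific signal. Not every lab finds this bias, so I'll also try a single density.

Structure has to come from the intensity-normalized order parameter, P2 = (3⟨cos²θ⟩ − 1)/2, with θ measured between probe and fiber axis. I'll obtain it from the four channels and fit regional values by convolution: observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].

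Relaxed fibers should give flat P2 despite their uneven brightness. I'll verify that before interpreting activation.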